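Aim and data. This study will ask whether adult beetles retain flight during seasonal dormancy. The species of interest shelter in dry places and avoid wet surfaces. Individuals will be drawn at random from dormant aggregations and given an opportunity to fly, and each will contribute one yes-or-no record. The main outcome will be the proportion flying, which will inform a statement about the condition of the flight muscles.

Each record arises from both ability and response to the test, so a zero can come from a capable flier. Dormant Luprops tristis ignore tossing but fly en masse from a wet tile. We will therefore place groups of 20 on an earthen tile half covered with water in a tray. Because the effect is known in just that species, others will also get matched toss and dry-tile groups. We will report fliers over beetles tested, score the rest as showing no flight, and claim degeneration only after dissection.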